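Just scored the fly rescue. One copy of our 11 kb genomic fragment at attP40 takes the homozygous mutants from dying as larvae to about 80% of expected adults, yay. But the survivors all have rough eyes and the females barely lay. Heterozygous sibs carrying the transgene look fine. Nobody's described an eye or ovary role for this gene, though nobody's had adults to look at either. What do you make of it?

My best bet is a partial rescue that has uncovered real eye and ovary requirements. The fragment supplies enough product for survival, but one copy may fall short in those tissues, or the 11 kb may lack an enhancer or isoform they need. The healthy sibs argue against a dominant effect of the transgene or its insertion.

The main alternative is a recessive second hit on the mutant chromosome, which becomes homozygous along with your allele. Test that first by putting the transgene into your allele over a deficiency or an independently derived null. If eyes and laying are normal, the defects probably came from the background. If they persist, your gene is very likely responsible. Score them separately, since they could have different causes.

In parallel, try two copies. Improvement points to dosage, while no change suggests something is missing from the fragment. Homozygous attP40 can have phenotypes of its own, so include a matched control with the gene intact, or put the second copy at attP2. If dose doesn't help, compare the fragment with annotated transcripts and eye and ovary chromatin data, then try a larger genomic BAC. Full rescue by that would be good evidence for missing sequence, provided it isn't covering a second hit in a neighbour.

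For independent evidence, make mutant clones without the transgene, using ey-FLP for the eye and FLP/FRT with ovoD for the germline. RNAi is quicker if you lack an FRT chromosome: use ey-GAL4 or GMR-GAL4 for the eye, traffic jam-GAL4 for follicle cells, and nanos-GAL4 with a germline-competent shRNA. Keep driver-only controls, because GMR-GAL4 can roughen eyes by itself.

While the crosses run, give some rescued females and sibs two or three days with males and wet yeast, then dissect and DAPI-stain the ovaries. Early arrest or degenerating chambers would point to oogenesis, whereas ovaries packed with mature eggs suggest a mating, ovulation or laying problem.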